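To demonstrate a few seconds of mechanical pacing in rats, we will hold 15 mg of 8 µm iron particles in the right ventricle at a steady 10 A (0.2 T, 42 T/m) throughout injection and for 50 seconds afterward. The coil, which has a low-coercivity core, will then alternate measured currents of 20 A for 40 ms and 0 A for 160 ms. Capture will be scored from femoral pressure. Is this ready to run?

Reviewer's comment. Pulse artefacts could masquerade as beats on an ECG, but scoring from pressure avoids that.

A steady hold is worth noticing in any device that relies on repeated knocks, since a clamped object cannot deliver them. Holding current that persists between pulses all but stops particle pacing, probably by preventing the iron from loosening. Here, though, the hold ends when pacing begins. Current is then zero for four fifths of each cycle, and the core retains negligible magnetism.

Provided that your anaesthetic keeps the sinus rate below 5 Hz, these are the conditions under which rat hearts usually capture, and the expected 4–20 seconds meets the stated aim. Run the protocol as written, including the full 50 seconds of steady collection.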